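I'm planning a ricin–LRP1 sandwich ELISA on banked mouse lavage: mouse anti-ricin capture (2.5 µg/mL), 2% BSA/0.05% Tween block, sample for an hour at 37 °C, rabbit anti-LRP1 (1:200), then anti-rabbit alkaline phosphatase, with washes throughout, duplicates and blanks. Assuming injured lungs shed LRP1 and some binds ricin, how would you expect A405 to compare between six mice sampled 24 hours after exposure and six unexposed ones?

Signal in this sandwich requires material that is retained by anti-ricin and also recognised by anti-LRP1. Unexposed lavage may contain soluble LRP1, but it has no ricin to hold that LRP1 on the plate.

Injured lungs do yield more protein and more free LRP1, so nonspecific sticking or cross-reaction could raise the exposed readings without any complex. To explain a clear difference, however, that material would have to survive BSA blocking, detergent and repeated washes in substantial amounts. Lavage is dilute relative to a 2% BSA block, so this contribution is probably small. Exposed samples on wells coated with irrelevant mouse IgG would measure it, which buffer blanks cannot do.

The anti-rabbit conjugate might also recognise the mouse capture antibody. That would raise all wells similarly and appear in the blanks, so it would not create a group difference.

Given the assumed shedding and binding, A405 should be higher in the six exposed mice, with the unexposed samples near background. The increase may be modest and will vary with lavage recovery. It would support the presence of ricin–LRP1 complexes, although it would not give their absolute concentration without a standard.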